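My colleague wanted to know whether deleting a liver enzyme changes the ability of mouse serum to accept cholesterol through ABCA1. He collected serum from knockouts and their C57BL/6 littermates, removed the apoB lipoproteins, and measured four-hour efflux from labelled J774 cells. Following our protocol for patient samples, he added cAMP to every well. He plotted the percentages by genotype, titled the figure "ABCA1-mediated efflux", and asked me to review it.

Repeat the assay with every serum on untreated as well as cAMP-treated cells. The gap between those conditions is the proxy for ABCA1, and it will probably be about a tenth of what the figure shows.

With mouse serum, a total of 10-12% is likely to contain only around 1 percentage point of ABCA1 efflux, plausibly anywhere from 0 to 2. The transporter matters much more with patient serum, and importing that expectation can exaggerate its role severalfold. Bars of equal height could therefore conceal a real ABCA1 difference, while unequal bars could reflect other routes.

The repeat should go as follows.

1. Deplete fresh aliquots using 0.4 volumes of 20% PEG 8000, and dilute the supernatant to 2.8% in medium.
2. Incubate labelled cells for 16-18 hours with or without 0.3 mM cpt-cAMP.
3. Give each serum at least three wells per condition for four hours. Include serum-free and lipid-free apoA-I wells in both conditions.
4. Express efflux as 100 × medium counts / (medium + cell counts), and remove the matching serum-free background.
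5. Take treated minus untreated efflux for each mouse, and show it beside both totals. Retain negative values, since discarding them biases the mean upward.
6. Calculate its standard error as sqrt(s1²/n1 + s2²/n2), where s is each condition's standard deviation and n its well count. Triplicates with deviations of 0.5 would give about 0.4 points, approaching half the likely signal.
7. Set well and animal numbers from pilot variation, and compare genotypes with mice as replicates.

Tiny differences need not mean failed induction, provided cAMP boosts efflux to apoA-I severalfold. The expected range has a narrow evidence base and may not apply if the deletion substantially alters HDL, so his own measurements should decide. Meanwhile, he should retitle the figure "Total efflux" and describe the ABCA1 share as unmeasured but probably small.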